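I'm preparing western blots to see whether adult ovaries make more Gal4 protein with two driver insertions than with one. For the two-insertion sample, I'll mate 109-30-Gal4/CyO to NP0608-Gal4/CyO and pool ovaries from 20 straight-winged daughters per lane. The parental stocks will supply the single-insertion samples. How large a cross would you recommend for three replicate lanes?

Expect few or no straight-winged adults, rather than the usual third. The 109-30 insertion is in *sickie* (*sick*) and fails to complement NP0608, a lethal allele of that gene. With only a brief report to go on, survivors aren't excluded, but don't count on filling a lane.

Choose another pair, identify their host genes, and test complementation by counting wing classes in a small cross of the balanced stocks. Scale up from the observed fraction only if healthy straight-winged flies emerge. Leave the present pair out of your blot.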